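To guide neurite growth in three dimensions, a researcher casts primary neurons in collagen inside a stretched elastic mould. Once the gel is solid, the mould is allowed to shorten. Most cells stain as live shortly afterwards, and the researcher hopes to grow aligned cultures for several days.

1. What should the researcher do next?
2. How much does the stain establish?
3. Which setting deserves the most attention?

1. Recast and release when fibrils first form, after roughly five minutes at room temperature, before completing gelation at 37 °C. This aligns the collagen while sparing neurons.
2. It establishes only initial survival. Compressing solid collagen can kill most neurons, including rounded ones, over three days.
3. Release time matters most, because a strain tolerated early can be lethal later. The evidence comes from one neuron type at 50% stretch, so check your own cells against unstretched controls on day 3.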